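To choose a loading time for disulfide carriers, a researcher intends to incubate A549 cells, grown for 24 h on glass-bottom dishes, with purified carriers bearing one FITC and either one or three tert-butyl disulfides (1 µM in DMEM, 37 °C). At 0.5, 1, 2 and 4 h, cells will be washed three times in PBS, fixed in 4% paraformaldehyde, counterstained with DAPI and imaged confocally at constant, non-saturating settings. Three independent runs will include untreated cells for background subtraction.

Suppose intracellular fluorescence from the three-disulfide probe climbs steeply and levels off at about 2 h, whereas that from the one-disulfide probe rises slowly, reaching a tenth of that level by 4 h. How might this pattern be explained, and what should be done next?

Disulfide carriers can exchange with thiols on cell-surface proteins, becoming tethered and then internalised. Three disulfides offer more chances to react and allow multiple or successive attachments, so an advantage greater than threefold is reasonable. A plateau would follow if accessible thiols or uptake sites became limiting, or if entry came into balance with export.

One alternative is that fluorescein itself enters or sticks to the cells. However, both purified probes carry one label and are used at the same concentration, so uptake due to the label should be similar and no greater than the weaker probe's entire signal. That is only a tenth of the stronger signal, even at 4 h. Fluorescein is also largely anionic and poorly permeant at medium pH, and washing and confocal sectioning reduce surface contributions. It cannot plausibly explain the difference.

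Fluorescence might also misrepresent the amount present. Detector saturation has been excluded, and fixation largely collapses the pH gradients that dim fluorescein in living endosomes. Some probe may be lost or redistributed during fixation, which limits claims about precise location, but identical processing is unlikely to create a steep rise followed by a plateau.

The likeliest explanation is therefore that three disulfides give faster, greater uptake, approaching a steady level at about 2 h. That is the sensible loading time for the three-disulfide carrier at 1 µM, while the one-disulfide carrier remains inefficient at 4 h. The next step is to use 2 h loading to check viability and delivery of the intended cargo. Blocking surface thiols beforehand, for example with DTNB, would test how much of the advantage comes from thiol exchange and how much from added hydrophobicity, and live imaging with an endolysosomal marker would show where the carrier ends up.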